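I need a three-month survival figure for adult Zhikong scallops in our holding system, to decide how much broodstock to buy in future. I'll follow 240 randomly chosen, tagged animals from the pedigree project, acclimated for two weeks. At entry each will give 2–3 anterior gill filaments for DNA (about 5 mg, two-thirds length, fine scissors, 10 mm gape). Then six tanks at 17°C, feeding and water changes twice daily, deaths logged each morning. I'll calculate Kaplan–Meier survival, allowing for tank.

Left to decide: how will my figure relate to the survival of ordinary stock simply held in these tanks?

I'll picture what one scallop goes through. It is lifted out, spends a short time in air, has its valves held 10 mm apart and loses a few filaments. It tries to clamp shut, briefly leans on anaerobic metabolism, and then returns to 17°C water, a comfortable temperature for this species. Within hours it should be open and filtering again.

My first concern is the opening, since a torn adductor or damaged hinge could kill it. But 10 mm is around the gape an adult reaches by itself, so I would expect little injury from gently holding it there. A long wait in warm air would be harder on it, because scallops seal poorly, but clipping is quick and the animals can wait in seawater.

Then I consider the wound. Two or three partial filaments are a tiny fraction of gills containing many hundreds, so feeding and respiration should barely change. Haemocytes plug the cut, bivalve gill repairs well, and regular water changes limit fouling. For almost all of the three months, I would be watching an ordinary scallop with a healed nick.

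How much harm would alter a purchase? With 240 animals and survival of, say, 90%, my sampling uncertainty is roughly four percentage points either way, and more if tanks differ. The biopsy would need to kill around ten extra animals even to match that. I think so many deaths are unlikely from this small injury, and serious handling damage would probably show as a cluster in the first week or two.

I therefore expect your figure to be essentially the same as the survival of comparable unsampled adults held in these tanks at the same density and season. I would use the Kaplan–Meier estimate without a biopsy correction, dividing the number of broodstock needed by its lower confidence limit for a cautious order.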